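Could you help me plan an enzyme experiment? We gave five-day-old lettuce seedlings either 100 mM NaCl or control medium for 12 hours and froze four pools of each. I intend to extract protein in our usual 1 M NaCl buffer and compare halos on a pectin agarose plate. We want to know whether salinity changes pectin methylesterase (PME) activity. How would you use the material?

Put the salt into the assay gel, and switch your extraction to 500 mM KCl. Salt seems to boost the PME already there, so your current plan, which gives every sample the same ions, could erase the difference. Run each extract with and without 100 mM NaCl in the gel, keeping protein and volume equal. Comparing treatments on plain gels tells you only about extractable activity. Reserve part of each pool for pectin blots with 2F4. A stronger signal after salt indicates de-esterification and would support, without proving, activation inside your lettuce.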